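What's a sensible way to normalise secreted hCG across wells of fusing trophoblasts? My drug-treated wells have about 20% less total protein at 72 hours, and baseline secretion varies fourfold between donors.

I'd normalise hCG to DNA per well, then express each treated value relative to that donor's vehicle control. Nuclei are retained during fusion, whereas protein can change with differentiation or the drug itself.

1. Seed equal numbers in triplicate and change the medium completely at 48 hours. Collect at 72 hours, spin out debris and freeze aliquots.
2. Wash the cells, lyse them and measure DNA with PicoGreen or Hoechst. Multiply hCG concentration by medium volume and report secretion per µg DNA per 24 hours.
3. Average the replicate wells and run a paired analysis on log-transformed values, with donors as your n. Plot each donor's treated-to-vehicle ratio, which removes the fourfold baseline spread.

The DNA will also help explain your protein drop. If DNA is unchanged, you have less protein per nucleus, and dividing by protein would inflate treated values by 25%. If both fall, suspect cell loss, check LDH release and try a lower dose. Show the per-well hCG alongside either way.

DAPI nuclear counts are a good alternative if you already image the wells, and adding E-cadherin staining helps distinguish reduced fusion from reduced secretion. Protein is acceptable if it tracks DNA across treatments. Before running the full ELISA, test a few dilutions per donor so your high secretors stay on the curve.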